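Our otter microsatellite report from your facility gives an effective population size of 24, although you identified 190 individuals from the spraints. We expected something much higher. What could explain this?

My best bet is that 24 is somewhat low, but less surprising than it looks. Effective size is often only 10 to 30 percent of census size, or about 20 to 60 here, because spraints include juveniles and transients, and breeding success is uneven.

The likeliest downward bias comes from pooling different catchments or years, or sampling many mothers with cubs. Check for structure with STRUCTURE or a PCA, then estimate each group separately. Use COLONY to see whether a few families dominate, but avoid removing all relatives, which inflates Ne.

Next is genotyping error. Allelic dropout can turn one otter into several apparent siblings, raising the count while lowering Ne. This is the quickest check, so start by listing genotypes that differ at only one or two loci, especially those seen once, and retype or merge them.

Also check the report's method and confidence interval. For linkage disequilibrium estimates, compare allele frequency cutoffs of 0.02 and 0.05 in NeEstimator, using jackknife intervals.

If sibship and linkage disequilibrium estimates both stay near 24 after these checks, treat it as real, perhaps reflecting recovery from a few founders. If they disagree, add loci or roadkill tissue from across the area.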